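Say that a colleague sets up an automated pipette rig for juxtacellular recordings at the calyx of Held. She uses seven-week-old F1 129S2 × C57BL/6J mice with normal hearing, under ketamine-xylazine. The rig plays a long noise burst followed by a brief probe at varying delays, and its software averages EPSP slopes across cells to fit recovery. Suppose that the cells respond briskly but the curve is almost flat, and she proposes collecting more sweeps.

Flat recovery curves arise when sound takes little strength away, as happens in these hybrids, whose cells fire spontaneously near 60 Hz and barely depress. More sweeps will reduce noise without deepening the depression.

She should switch to C57BL/6J mice aged 30–60 days, confirm their hearing, and have the rig log spontaneous rates. About half the cells should fire below 20 Hz. These depress most, ending the burst at roughly 60% of their pre-sound EPSP slope. She should fit their recovery with one exponential, separately from the faster cells.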